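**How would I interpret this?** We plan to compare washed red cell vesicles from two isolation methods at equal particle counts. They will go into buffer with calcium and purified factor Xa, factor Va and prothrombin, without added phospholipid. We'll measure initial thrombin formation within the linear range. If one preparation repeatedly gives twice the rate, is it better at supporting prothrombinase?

**Best answer:** This resembles assays in which a weak activator struggles against an inhibitor supplied by the test medium, leaving low samples slow and irreproducible. When vesicles alone trigger plasma, tissue factor pathway inhibitor does exactly that. There you need blocking antibodies, plus low-contact-activation collection tubes to keep the blank flat.

That problem requires the inhibitor to be present, and your mixture contains no plasma to bring it in. You also supply factor Xa ready made, so nothing depends on a struggling initiation phase. Yes, that preparation supports about twice the prothrombinase activity per particle under your conditions. Subtract the usual vesicle-free blank and compare the rates directly.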